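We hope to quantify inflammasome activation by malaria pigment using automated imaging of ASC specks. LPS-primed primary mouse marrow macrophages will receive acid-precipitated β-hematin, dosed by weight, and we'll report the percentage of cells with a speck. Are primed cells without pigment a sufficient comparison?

No, because that percentage may be specific to your batch. Loosely controlled synthesis produces nanocrystals that, microgram for microgram, stimulate a mouse macrophage line more than parasite-sized synthetic crystals. For primary cells the question remains open.

Image specks with your batch beside one made by gradual, stirred acidification and measured at 0.8–1.0 µm by electron microscopy. Switch if they reproducibly differ. Include natural pigment at equivalent heme too, as it can exceed unsized synthetic precipitates in activity. If it differs either way, report that and repeat your key conditions with it.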